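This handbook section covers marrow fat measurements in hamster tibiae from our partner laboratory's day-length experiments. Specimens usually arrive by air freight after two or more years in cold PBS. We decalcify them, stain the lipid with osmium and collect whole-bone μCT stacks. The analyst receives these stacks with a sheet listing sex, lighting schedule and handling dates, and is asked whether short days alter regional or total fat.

1. View every stack in cross-section, blinded, with the cortex visible. Long-stored, shipped tibiae may break open proximally and shed enough marrow to mask a real effect under routine thresholding.
2. Record each bone as intact or ruptured before contouring, because interpolation can close gaps. Require a split wall with lost or protruding marrow, since vascular canals and sparse fat are normal.
3. Never pass a specimen on its distal staining, which persists despite proximal emptying.
4. Measure above and below the tibia-fibula junction with one threshold, so that regional losses show. Fat volume equals voxel count times voxel volume. Percentages remain biased because the vacated cavity stays in the denominator.
5. Tally ruptures per group, since imbalance can also manufacture differences.
6. Compare both classes by region within sex and lighting schedule. This matters because the expected pattern, low proximal and total fat with similar distal fat, rests on limited mouse evidence.
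7. Report proximal and total fat from intact specimens, giving regional sample sizes. If a group has none, label its values as lower bounds, because no established correction exists.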